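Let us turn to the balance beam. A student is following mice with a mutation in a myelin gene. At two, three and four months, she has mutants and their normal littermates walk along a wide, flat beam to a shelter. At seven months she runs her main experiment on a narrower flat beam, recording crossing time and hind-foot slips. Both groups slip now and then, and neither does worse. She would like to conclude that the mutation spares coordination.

Ask yourselves what gets a mouse across that beam. Part of it is coordination, and part is having learned where to put its feet. A mutant with poor coordination and a good ability to learn may close the gap in a few sessions.

You will object that both groups had the same practice. They did, but they need not have profited equally. You may add that the beam was narrower and the scores were not perfect. Yet skill can carry over between versions of a task, and it can hide a deficit even when the test is demanding. More mice would only measure the practised performance more precisely.

So what should she do? First, she writes down every motor test each mouse has had, with ages and numbers of crossings. The wide beam counts, despite the three-month break.

Second, and this matters most, she tests seven-month-old littermates that have never done a motor task. Ideally she reserved them at the outset.

Third, if she has none, she sets her mice something difficult and unfamiliar, such as a ladder with irregularly spaced rungs. She repeats the beam that same week, because otherwise a new deficit could simply mean that the disease has progressed.

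Fourth, she looks at each trial and each sex before averaging, since a difference may be fleeting.

Then she compares. If mutants struggle only when naive, or only on the ladder, compensation is a reasonable suspicion. If they do well there too, her conclusion gains support. For a direct test, she randomises littermates to practice or none, tests them at one age, and estimates the genotype-by-experience interaction.

That test is worth having, because the evidence here is limited and comes from the rotarod. How long masking lasts is uncertain, and a ladder might reveal a deficit merely by being harder. Until she has checked, her claim is that beam-experienced mice showed no detectable difference, and that a deficit overcome by practice has not been ruled out.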